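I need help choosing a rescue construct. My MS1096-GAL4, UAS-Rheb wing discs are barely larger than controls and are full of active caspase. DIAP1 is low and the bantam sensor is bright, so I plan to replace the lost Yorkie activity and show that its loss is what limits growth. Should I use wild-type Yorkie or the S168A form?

Both of your Yorkie readouts are survival factors that high TOR can lower without detectably inhibiting Yorkie. Either construct could drive growth regardless, so rescue would not prove your model. First check fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer reporter against a yki-knockdown control, resolving conflicts by measuring enhancer occupancy. Evidence for this bypass is limited, so test it in your discs. If the reporters hold steady, restore DIAP1, bantam or both instead, at levels causing no overgrowth alone. Substantial enlargement would indicate that death was hiding Rheb-driven growth.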